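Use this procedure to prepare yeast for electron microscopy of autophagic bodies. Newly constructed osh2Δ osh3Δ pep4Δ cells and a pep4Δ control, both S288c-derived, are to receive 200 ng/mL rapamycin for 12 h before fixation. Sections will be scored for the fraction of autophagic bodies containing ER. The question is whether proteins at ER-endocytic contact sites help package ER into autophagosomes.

1. Check the genotype, because it determines the schedule. Prolonged rapamycin leaves fresh end3Δ too damaged to analyze, and other severe actin-patch defects seem to do likewise. The osh2Δ osh3Δ mutant is milder and remains assayable, so it needs no acute depletion or early readout.
2. Treat both strains for the full 12 h, since autophagic bodies need time to accumulate in pep4Δ vacuoles.
3. Fix them in parallel and code the grids to prevent scoring bias.
4. Score ER-containing bodies as planned, and interpret a lower fraction as reduced ER packaging.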